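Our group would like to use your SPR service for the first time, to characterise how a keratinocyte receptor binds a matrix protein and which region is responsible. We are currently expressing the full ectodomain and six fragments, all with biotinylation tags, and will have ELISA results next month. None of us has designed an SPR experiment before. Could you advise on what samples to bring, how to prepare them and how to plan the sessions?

We'd suggest capturing your biotinylated receptor constructs on a streptavidin chip and flowing the matrix protein over them. Start with the full ectodomain, then test all six fragments, whatever their ELISA results. This matters particularly if your receptor is a homodimer, as an isolated domain can be negative on plates yet bind well by SPR.

Please bring:

- About 20 µg of each construct, dialysed or desalted to remove free biotin, with biotinylation confirmed by streptavidin gel shift.
- An unrelated biotinylated protein for the reference surface.
- About 0.5–1 mg of matrix protein, ideally at 10 µM or more if solubility allows. Run size exclusion shortly beforehand, as aggregates distort binding, and measure its concentration by A280.
- About 500 mL of filtered buffer, typically 10 mM HEPES pH 7.4, 150 mM NaCl and 0.05% Tween 20, plus any required divalent cations. Exchange the matrix protein into this same batch.

Plan on three sessions:

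- A half-day pilot will establish activity, background binding and regeneration, using 10 nM, 100 nM and 1 µM injections.
- A mapping day will compare all six fragments with the full ectodomain at similar molar loading.
- A final day will measure affinities, using about eight concentrations spanning 0.1 to 10 times KD, with duplicates, blanks and maximum responses around 50 RU.

If the matrix protein is multimeric or sticky, we'd immobilise it instead and inject monomeric receptor, which needs several hundred micrograms per construct. Please send us its identity and size before you scale up.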